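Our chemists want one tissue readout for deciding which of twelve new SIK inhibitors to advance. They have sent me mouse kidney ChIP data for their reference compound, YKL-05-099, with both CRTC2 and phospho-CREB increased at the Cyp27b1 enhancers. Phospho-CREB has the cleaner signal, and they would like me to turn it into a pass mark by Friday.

I will recommend CRTC2 recruitment as the provisional readout, with a serum parathyroid hormone (PTH) time course for every compound. YKL-05-099 can push PTH up, and PTH drives CREB phosphorylation through protein kinase A. A phospho-CREB cutoff might therefore reward hormone release and reject something like SK-124, which can recruit CRTC2 while leaving PTH and phospho-CREB alone.

Before fixing any threshold, I need bleeds at 0.5, 1, 3, 6 and 24 hours for PTH and the opposing hormone FGF23. Our routine calcium and phosphate panel can look normal while PTH climbs. Not every lab sees the climb, which is another reason to look in our mice.

I also need the reference run beside structurally unrelated SK-124, matched vehicles and injected PTH, each harvested at its own peak. The pass mark should rest on a treated-to-vehicle ratio that rises with both inhibitors and holds up under PTH blockade. If SK-124 fails to recruit CRTC2, I cannot interpret its flat phospho-CREB and must revisit the dose.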